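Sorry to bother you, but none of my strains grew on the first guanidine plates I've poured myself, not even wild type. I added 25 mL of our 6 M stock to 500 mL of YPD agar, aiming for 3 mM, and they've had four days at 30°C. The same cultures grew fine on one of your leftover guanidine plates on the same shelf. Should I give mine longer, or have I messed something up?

More time won't help, unfortunately. Adding 25 mL of 6 M stock gave about 290 mM guanidine, nearly 100 times your target and enough to stop growth. You needed 250 µL (0.25 mL) in 500 mL, so it looks like an easy decimal slip.

Discard that batch and pour another, adding the 250 µL once the agar has cooled to about 55°C and swirling well. If the stock has crystals in it, warm it until they dissolve first.

Your strains are fine, as the leftover plate shows, and that was a good control to include. Restreak from your original drug-free plates or stocks, and expect colonies in two to four days at 30°C.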